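An extra gel band near 60 kDa can betray NDH2 in a preparation of yeast complex I. Both enzymes oxidise NADH, so assigning the whole rate to complex I makes it seem more active than it is.

Similarly, a purified protein may already hold ADP, probably from the cells that produced it. Counting all the ADP as reaction product overstates what was made. In each case two sources share one readout, and leaving out the protein removes both, so the blank looks clean.

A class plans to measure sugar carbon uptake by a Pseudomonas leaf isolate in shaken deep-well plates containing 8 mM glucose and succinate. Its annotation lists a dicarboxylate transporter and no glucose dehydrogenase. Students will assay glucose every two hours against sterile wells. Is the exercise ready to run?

| Readout | Credited to | Other contributor |
|---|---|---|
| NADH loss | Complex I | NDH2 |
| ADP present | New reaction | Carried-over ADP |
| Glucose loss | Uptake | Possible oxidation to gluconate |

Sterile wells lack both uptake and bacterial oxidation. If this isolate releases gluconate, students will count carbon as consumed while it is still in the well.

The exercise needs a pilot, because a missing annotation cannot exclude conversion. Burkholderia without an assigned glucose dehydrogenase can temporarily accumulate 30–90% of its glucose as gluconate, though that range may not apply here. Measure gluconate and 2-ketogluconate across a full growth curve. If both stay negligible, keep the plan. Otherwise, have students add them to the remaining glucose and multiply that pool's decline by six.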